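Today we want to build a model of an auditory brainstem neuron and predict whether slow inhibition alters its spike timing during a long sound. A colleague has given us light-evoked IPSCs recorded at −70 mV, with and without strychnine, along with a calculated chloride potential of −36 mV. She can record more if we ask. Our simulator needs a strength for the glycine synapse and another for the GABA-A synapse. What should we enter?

Think about how those traces came to be. Transmitter opened channels, and the amplifier registered their conductance multiplied by the distance from their reversal potential. You may be tempted to divide both amplitudes by 34 mV. But GABA-A and glycine currents can reverse 10–15 mV apart within one dialysed cell, and up to around 30 mV negative to the chloride calculation. If GABA had only a few millivolts driving it, we would make that synapse several times too weak. Our model could then dismiss slow inhibition because we had practically left it out.

So we ask for a current-voltage relation for each component, cell by cell. She uses caesium with QX-314 and steps randomly through −105 to +15 mV on a 10 mV grid. Each step lasts 800 ms, with a flash at 600. She makes four passes, waiting 10 seconds between trials, in control, in strychnine, and with gabazine added to verify full block.

We flatten each trace by subtracting a cubic baseline fit that skips the roughly 100 ms response. We average 4–20 ms after flash onset. We correct voltage as command minus junction potential minus total current times uncompensated series resistance. Then we fit splines. Strychnine leaves GABA, and subtracting that from control at matching voltages recovers glycine.

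Now take the slopes at −60 mV. Tune the model synapses to reproduce those conductances for the same flash and window, because longer flashes favour GABA. Its share is its slope over the summed slopes, which should roughly match its current fraction at +15 mV. Bear in mind that distal synapses may be stronger than they look from the soma.

Finally, the evidence for split reversals is mixed and the mechanism unknown. Read the zero crossings in her cells before deciding whether the model needs one reversal or two.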